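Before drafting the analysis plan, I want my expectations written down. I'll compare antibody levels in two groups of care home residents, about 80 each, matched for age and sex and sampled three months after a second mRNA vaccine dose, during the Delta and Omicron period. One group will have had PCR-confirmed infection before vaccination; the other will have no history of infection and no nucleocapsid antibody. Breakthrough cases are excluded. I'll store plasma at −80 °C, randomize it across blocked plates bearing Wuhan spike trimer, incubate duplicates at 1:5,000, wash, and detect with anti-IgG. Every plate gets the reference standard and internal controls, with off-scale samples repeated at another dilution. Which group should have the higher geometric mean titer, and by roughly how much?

Your previously infected residents will have met spike three times, with vaccination recalling memory B cells that have already matured. The others will have had only a two-dose primary course, to which frail older people often respond weakly and unevenly. Three months of waning should leave that gap intact, and Wuhan spike suits both groups because it matches the vaccine.

One concern is that nucleocapsid antibody fades, so some apparently uninfected residents may have had a silent infection. That would narrow the difference, but it would take extensive misclassification to erase it. If the true ratio were eightfold and 15% of your comparison group were misclassified, you would still see about sixfold.

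Saturation at 1:5,000 could also compress the highest values, while the weakest responders could fall near background. Your reference standard and repeat dilutions deal with both, provided you correct for dilution and retain any samples still below the quantification limit as censored values.

I'd write down that the previously infected group will have the higher geometric mean titer, by roughly five- to tenfold. That is a rough expectation, and anything from about threefold to fifteenfold would be unsurprising, depending on vaccine product, dose interval and frailty. Expect some overlap between individuals and a longer low tail among the uninfected residents. Specify the geometric mean ratio, calculated from log-transformed, standard-calibrated values, as your main comparison.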